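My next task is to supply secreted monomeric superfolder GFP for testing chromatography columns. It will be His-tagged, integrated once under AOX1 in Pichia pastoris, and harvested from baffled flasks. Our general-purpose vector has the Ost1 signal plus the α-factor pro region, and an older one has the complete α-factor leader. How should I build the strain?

The newer vector pairs a fix with a second fix for much the same fault. A spare part like that becomes a liability if it exposes the product to disposal further along. This GFP needs the pro region principally for posttranslational ER entry, so hardly at all behind cotranslational Ost1. In wild-type S. cerevisiae, the pairing can lower yield, because Vps10 sends more to the vacuole.

That penalty requires a host that diverts the protein appreciably. Mine is Pichia, where vacuolar superfolder GFP is negligible. With this cargo and promoter, the hybrid outperforms the complete leader and leaves little inside cells.

I will clone into the general-purpose vector and induce with methanol as normal. Outcomes in other labs vary by protein, and my routine gel of the harvest will check amount and size before I load the columns.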